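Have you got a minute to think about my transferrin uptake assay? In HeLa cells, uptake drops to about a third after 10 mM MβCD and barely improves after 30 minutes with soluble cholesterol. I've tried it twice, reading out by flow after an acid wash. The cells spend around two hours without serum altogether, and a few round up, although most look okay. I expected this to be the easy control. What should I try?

I suspect 10 mM MβCD plus two hours without serum is injuring the cells, given the rounding. I'd try these in order.

1. Compare 2.5 and 5 mM for 30 minutes, counting that towards starvation to shorten the serum-free time.

2. Wash, then reload for 30 or 60 minutes at 37 °C with about 0.4 mM complexed cholesterol. Check your calculation, since the powder is mostly cyclodextrin.

3. Gate on live singlets after a five-minute transferrin pulse. Normalize to surface binding at 4 °C without acid washing, in case receptor numbers have changed.

Include a time-matched mock and measure cholesterol in parallel wells. Low cholesterol means inadequate reloading, while normal cholesterol with poor uptake suggests injury. If so, try several hours of recovery in complete medium, then briefly starve again.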